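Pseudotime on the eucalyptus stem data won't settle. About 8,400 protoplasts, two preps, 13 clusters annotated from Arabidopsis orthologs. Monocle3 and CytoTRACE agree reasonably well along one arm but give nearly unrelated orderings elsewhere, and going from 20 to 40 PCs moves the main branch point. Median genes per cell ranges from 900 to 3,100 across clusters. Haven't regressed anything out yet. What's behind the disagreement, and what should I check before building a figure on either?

My best bet is sequencing depth. CytoTRACE relies on genes detected, so your threefold range could drive its ordering, whether that reflects biology or damaged protoplasts. The moving branch point also suggests Monocle3 is joining unrelated lineages or separating preps.

Plot both orderings against genes detected, prep and a protoplasting stress score. If depth dominates, remove poor cells and doublets, downsample to equal UMIs and rerun. If preps separate, analyze each alone before integrating. Avoid regressing out gene counts, which can erase real differentiation.

Then subset to cambium and xylem, checking several markers per cluster. If you peeled the stems, a WOX4/PXY-high cluster could be ray parenchyma, an endpoint. That isn't universal, so check it for photosynthesis genes and against microdissected poplar ray profiles before rooting there. Rerun at 20, 30 and 40 PCs. Build the figure on what survives in both preps and places secondary wall CESAs before cell death genes. That may be just your one consistent arm.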